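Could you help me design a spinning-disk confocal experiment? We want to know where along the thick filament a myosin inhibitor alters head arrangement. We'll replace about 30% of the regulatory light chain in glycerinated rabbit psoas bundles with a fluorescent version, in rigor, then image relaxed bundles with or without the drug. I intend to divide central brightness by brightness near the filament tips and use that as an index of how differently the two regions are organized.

Add polarization optics and measure orientation, because your index would suggest a regional difference even with identically arranged heads. Partial rigor exchange in psoas makes light chain brightest in the P-zones, near the filament's center. Blur also dims the tips of uniformly labeled filaments, and at a width near 500 nm it merges the two P-zones across the bare zone. Labs get differing labeling results, so establish your own pattern as you go.

1. Record sarcomere length during exchange, and keep it the same in both groups. The pattern is known at about 2.6 µm in ATP-free EDTA extracting solution, where about 20 µM labeled protein for 1 hour at room temperature gives roughly 30% replacement.

2. Measure the confocal's point spread function (PSF) with subresolution beads.

3. Acquire four images, with excitation and emission each parallel or perpendicular to the fiber, and correct for channel sensitivity. From these obtain total intensity and P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the angle between probe and filament. P2 is independent of overall brightness, and its profile is largely insensitive to this uneven labeling.

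4. Blur a uniformly labeled filament model with your PSF and overlay it on total intensity. If they match, use a uniform density ρ. Otherwise, fit one density per zone and note the direction and size of the bias.

5. Because blur mixes neighboring zones, fit observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ is convolution. Include nonspecific binding, starting from an adjustable 10%.

6. If you fitted densities, confirm that the zonal orientations also hold with uniform density. Expect the sarcomere average to resemble whole-fiber P2, though that doesn't validate any single zone.

Locate the inhibitor's effect by comparing fitted zonal P2 between treated and control bundles, and report it as a property of the labeled heads.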